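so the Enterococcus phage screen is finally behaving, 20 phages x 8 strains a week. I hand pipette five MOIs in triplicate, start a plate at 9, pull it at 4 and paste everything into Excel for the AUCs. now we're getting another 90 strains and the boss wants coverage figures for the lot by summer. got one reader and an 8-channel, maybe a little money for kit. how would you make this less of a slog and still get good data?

Drop the five MOIs, since coverage only needs a yes or no. Screen at one MOI in duplicate, choosing whichever best reproduces your existing calls (probably 0.1 or 1). Two strains then fit per plate with controls and blanks, making 45 plates.

Run and score a full 24 hours, noting lysis time separately. Some phages lyse only after the control plateaus, so stopping at 4 could undercount coverage. Five plates a week takes nine weeks, plus repeats. Yours may not lyse late, so rescore the first few plates at seven hours. If the calls match, separate day and overnight runs, both scored over seven hours, take about six weeks.

Keep prediluted phages in a refrigerated deep-well master plate, dispense with the 8-channel, and fix the layout so one Excel template does the AUCs. Spend the money on an electronic repeating multichannel.

Confirm borderlines and a sample of hits and negatives by spotting dilutions for plaques, saving full MOI series for cocktail candidates. Run a reference pair on every plate to catch drift.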